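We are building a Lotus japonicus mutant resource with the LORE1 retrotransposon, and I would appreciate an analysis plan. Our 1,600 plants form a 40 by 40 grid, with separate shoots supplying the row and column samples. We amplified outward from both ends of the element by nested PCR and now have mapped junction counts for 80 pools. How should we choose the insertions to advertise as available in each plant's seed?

Base the catalogue on agreement between shoots. Combine each insertion's two ends at one coordinate, normalize for pool totals, and accept sites above a low background floor in exactly one row and one column. Take that floor from unrelated pools.

Do not require both junctions or a typical count. PCR recovery differs enormously between junctions, so those rules would drop real mutants, whereas the same junction performs consistently across pools. Separate shoots guard against somatic events. Measure your own end bias among accepted sites, and test progeny, including faint and one-ended calls.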